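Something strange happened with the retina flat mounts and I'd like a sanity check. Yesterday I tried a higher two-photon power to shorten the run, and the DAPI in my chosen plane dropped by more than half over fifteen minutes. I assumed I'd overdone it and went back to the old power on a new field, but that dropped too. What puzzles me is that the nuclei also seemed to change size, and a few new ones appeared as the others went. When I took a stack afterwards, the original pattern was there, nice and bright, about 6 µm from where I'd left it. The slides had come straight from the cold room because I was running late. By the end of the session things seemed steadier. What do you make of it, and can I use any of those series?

This looks like focus drift as the cold slides warmed up. Bleaching dims nuclei where they sit, whereas yours changed size and new ones appeared, which is what happens when the focal plane moves through the tissue. Finding the original pattern still bright 6 µm away all but settles it, and suggests the higher power did little harm.

Next time, leave the slides in the dark in the microscope room for 30 to 60 minutes, then give each about ten minutes on the stage with the immersion fluid in place. Take a short stack, wait five minutes with the shutter closed, and repeat it. If the nuclei have moved less than about half a micron, you can start.

If warm slides still drift, the next suspect is the microscope itself, so switch it on an hour or two early and shield it from the air conditioning. A fixed bead slide will drift too if that's the cause. If only the retinas move, check that the slide is clamped flat, the coverslip is sealed and any setting mountant has cured.

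I wouldn't use the drifting single-plane series for intensity, nuclear size or bleaching rates, because they sample different depths over time and registration can't recover what wasn't imaged. Individual frames may do for illustration if you can confirm the layer. Quick stacks are probably fine for counts, since the drift averaged only about 0.4 µm a minute, but slow ones will be stretched or compressed in z. The late series are usable if their first and last frames show the same nuclei with the same outlines. As the tissue is still bright, I'd simply reimage anything important.

The higher power is worth another try. Compare matching nuclei in stacks taken before and after a typical run, and keep it if they lose less than about 5 to 10%. For long series, add 10 µm above and below so you can realign afterwards.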